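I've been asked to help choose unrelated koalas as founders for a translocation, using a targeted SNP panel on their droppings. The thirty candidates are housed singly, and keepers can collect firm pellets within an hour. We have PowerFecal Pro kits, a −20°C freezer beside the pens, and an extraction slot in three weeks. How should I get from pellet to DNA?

The obvious fear is attributing a pellet to the wrong animal, but single housing takes care of that.

What needs thought is that I want only the outermost film of a lump that is otherwise useless to me. Cutting off a film probably takes too much lump and too little film, whereas rinsing can probably reach all of it and leave the rest largely undisturbed.

My film is host cells and my lump is chewed eucalyptus. I can't prove that explanation, but I know that if I freeze pellets and shave them later, I should expect to lose nearly two thirds of the panel. Each pair of animals would share fewer loci still, and I might let close relatives through.

So I'll have the cells washed off before anything is frozen, which should get me close to biopsy completeness. I'll fill wide tubes with 800 µL of CD1 lysis buffer. Keepers will drop in one fresh pellet, cap and shake, then lift it out unbroken. We'll agree on shaking time and force in a short pilot. The wash goes straight into the freezer, and that liquid alone is what I'll extract.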